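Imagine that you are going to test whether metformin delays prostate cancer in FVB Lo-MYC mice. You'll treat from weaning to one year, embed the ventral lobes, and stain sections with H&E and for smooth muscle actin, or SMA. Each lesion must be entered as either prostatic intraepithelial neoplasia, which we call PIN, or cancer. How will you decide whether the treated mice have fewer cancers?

Many of you will want to follow the brown ring of muscle and call cancer wherever it disappears. In this mouse, though, cribriform PIN is often nearly bare of muscle with no invasion in sight, and some basal cells are usually still there. You would risk counting precursors as cancers.

So ask two questions at every bare edge. First, do cells actually enter the stroma? If they only bridge the lumen, write PIN and note any complete gap. If little nests push out through a gap, write apparent microinvasion, even if they look mild and have basal cells.

Second, are there infiltrating glands with no basal cells at all? You need keratin 5 or p63 on the next section to answer that, with benign glands as controls. Confirm on a deeper cut, and you may write unequivocal carcinoma.

Perhaps muscle simply thins before invasion. Perhaps a complete gap means invasion is under way and the basal cells are leftovers. Neither account is established. To keep your metformin comparison useful under both, report each invasion category separately.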